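**Assigning cell identity**

It is easy to read "highly pure CD66b-positive cells" as "granulocytes". In preparations of blood mononuclear cells from septic patients, that can be wrong, because monocytic cells also carry some CD66b. Both are captured, and neutrophils get credit for the mixture's behaviour.

The worm promoter pgp-12 invites a similar mistake. Although called specific to the excretory cell, it is active elsewhere in embryos, so a defect corrected by a gene under its control might have been corrected from another tissue. Each tool loses its exclusivity when state or stage changes.

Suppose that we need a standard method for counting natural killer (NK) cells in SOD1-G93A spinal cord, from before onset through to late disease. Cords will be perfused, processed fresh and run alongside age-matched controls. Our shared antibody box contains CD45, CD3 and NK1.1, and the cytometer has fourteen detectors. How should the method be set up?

This series also crosses states, so a marker's membership may change along it. NK1.1 is our CD66b or promoter, and symptomatic cord is our septic blood or embryo. There, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive, with microglial Klrb1c induction supporting true expression. A growing CD45+CD3−NK1.1+ population could suggest progressive infiltration without any innate lymphoid increase. Other groups' results vary, so verify this at each stage.

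1. Add viability, CX3CR1, F4/80, NKp46 and CD49b stains.
2. Separate CX3CR1+ microglia (CD45-intermediate) and macrophages (CD45-high).
3. Remove F4/80+ events from the CD45-high CX3CR1− remainder.
4. Measure NK1.1 against background in every compartment.
5. Record only nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells.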